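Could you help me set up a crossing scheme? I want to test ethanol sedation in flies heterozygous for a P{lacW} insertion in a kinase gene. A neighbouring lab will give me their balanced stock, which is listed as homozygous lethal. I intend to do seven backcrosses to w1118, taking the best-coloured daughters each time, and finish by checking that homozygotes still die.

Change how you pick the daughters. Such a stock can hide a second insertion that separates during backcrossing and gives stronger colour, so your scheme could discard the kinase allele. Both insertions can be homozygous lethal, so your final check could still pass.

Carry every shade among same-age females through the seven crosses as its own line. Then amplify single-fly DNA with one transposon primer and one flanking kinase primer. Add transposon-internal and genomic reactions, with the donated stock and w1118 as controls. Don't presume that pale is correct either. Test sedation in the line that gives the junction product.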